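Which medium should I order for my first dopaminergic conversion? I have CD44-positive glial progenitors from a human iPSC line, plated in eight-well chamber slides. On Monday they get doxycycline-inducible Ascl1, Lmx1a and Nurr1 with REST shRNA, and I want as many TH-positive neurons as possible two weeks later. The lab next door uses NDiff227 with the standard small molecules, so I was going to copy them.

Order Neurobasal and B27. Switch to that on day 3, keep your growth factors and 2 µg/mL doxycycline, and skip CHIR99021, SB431542, LDN193189, Noggin and valproate. Both NDiff227 and the cocktail, particularly CHIR99021, hold back TH conversion in glia, so copying your neighbors could leave you with about a twelfth of the efficiency despite normal-looking neuron numbers. The evidence is still narrow, so try their recipe in spare chambers and count TH. If you ever start from fibroblasts, choose again, because they want N2 in DMEM/F12:Neurobasal and benefit from CHIR99021.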